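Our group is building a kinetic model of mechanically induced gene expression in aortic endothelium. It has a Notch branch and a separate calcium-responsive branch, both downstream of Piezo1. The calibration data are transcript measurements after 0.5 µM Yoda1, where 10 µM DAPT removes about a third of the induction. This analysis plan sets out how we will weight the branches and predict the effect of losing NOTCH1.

These measurements arise when Yoda1 promotes cation entry, which feeds both branches. DAPT blocks Notch1 cleavage but can also shrink the shared calcium input by nearly a third. Assigning Notch a weight of one third could therefore make the model predict a knockout effect that does not exist.

Before fitting, we will measure that input, since its sensitivity to DAPT is poorly established across cell types. Fura-2 wells will follow the calibration doses and schedule. Each area will be the baseline-subtracted 340/380 integral over a common window spanning the sustained response, less its Yoda1-free control. Input loss equals 1 − (area under inhibitor / area under vehicle).

The Notch branch will be constrained using ADAM10 inhibition with 5 µM GI254023X and NOTCH1 knockdown, provided each lowers cleaved Notch1 at 30 minutes and leaves calcium intact. If neither then reduces two-hour induction, the data will not support a Notch contribution.

We will not obtain weights by subtracting calcium loss from transcript loss, because their relationship may be nonlinear. Knockout predictions will wait for these measurements.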